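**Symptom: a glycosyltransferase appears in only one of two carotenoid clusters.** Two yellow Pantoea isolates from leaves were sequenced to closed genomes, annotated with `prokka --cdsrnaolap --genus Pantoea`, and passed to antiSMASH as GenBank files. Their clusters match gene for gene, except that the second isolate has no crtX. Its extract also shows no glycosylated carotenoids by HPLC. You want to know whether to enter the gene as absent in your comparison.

**Resolution:** A conserved gene can falsely disappear when antiSMASH reads a default Prokka annotation, because Prokka discards coding sequences that overlap predicted RNAs, even a doubtful tRNA on the opposite strand. That situation calls for giving antiSMASH the unannotated assembly. Your command, however, included `--cdsrnaolap`, which keeps those coding sequences, so the filter cannot have removed crtX. Continue with the results you have. Make the usual tblastn check against the second genome, and enter crtX as absent if it finds neither a copy nor a remnant.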